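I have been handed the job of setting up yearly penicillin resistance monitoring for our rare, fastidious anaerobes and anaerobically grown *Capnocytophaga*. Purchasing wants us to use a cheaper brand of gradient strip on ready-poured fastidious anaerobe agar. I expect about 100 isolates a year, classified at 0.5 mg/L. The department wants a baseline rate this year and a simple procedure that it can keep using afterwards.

Passing a control strain would not tell me whether these strips find resistance in our isolates. Liofilchem MTS/bioMérieux strips on supplemented Brucella blood agar miss about half the penicillin resistance that agar dilution finds in such mixtures. I cannot assume the same gap for another brand and medium, but it is good reason to check. A falsely low baseline would make resistance look uncommon, however tight its confidence interval.

Above all, the strip-susceptible isolates must go onto agar dilution, since confirming resistant ones cannot show what was missed. As I also want to judge the strips for future use, I will run everything both ways this year.

First, I will add known resistant isolates to the comparison, keeping them out of the baseline rate. I will also include reference strains.

Second, I will prepare doubling penicillin dilutions spanning 0.5 mg/L in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, plus drug-free plates.

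Third, I will make one suspension per isolate for both methods, spotting about 100,000 colony-forming units on the dilution plates.

Fourth, I will incubate anaerobically at 35 °C and read both tests at 48 hours, extending both to 96 if drug-free controls grow poorly. Both get the same breakpoint.

Fifth, I will score the strips. They need at least 90% agreement in category and at least 90% within one doubling dilution, and may miss at most 3% of reference-resistant isolates. That last denominator must be the resistant isolates, or the many susceptible ones will disguise the failures.

I will not derive a correction factor, because the gap varies by genus and our mix could change. This year's baseline will be the agar dilution rate, named as such, and retesting susceptible isolates stays in the procedure until the strips meet all three criteria.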